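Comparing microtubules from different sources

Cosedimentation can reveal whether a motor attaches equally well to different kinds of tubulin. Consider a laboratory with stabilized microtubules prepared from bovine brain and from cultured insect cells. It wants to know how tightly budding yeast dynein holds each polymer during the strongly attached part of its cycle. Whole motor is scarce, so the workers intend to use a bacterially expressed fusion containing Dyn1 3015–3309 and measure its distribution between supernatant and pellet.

An affinity describes the conformation that was put in the tube. In dynein, that conformation is set by the register, or alignment, of two stalk helices, and a boundary shift of four residues can switch it. The proposed fragment behaves as the weak 89:82 register, even though it is sometimes labeled 85:82. It could yield excellent curves on both polymers while answering a question about the wrong state.

Begin, therefore, by choosing a strong-binding construct. One design discards the stalk and mounts the 124-residue globular domain, Dyn1 3097–3220, on the coiled coil of seryl-tRNA synthetase (SRS). In the established mouse fusion vector, substitute an insert in which 23 residues of the outgoing SRS helix precede the domain and 29 residues of the return helix follow it. The junctions must have no flexible linkers.

The other design preserves the stalk. Fuse Dyn1 3019–3309, which has the 85:82 register, introduce K3077C and A3250C, and join the cysteines by a disulfide. Correct boundaries alone do not give full strong binding, so maintain non-reducing conditions throughout.

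Next, express the protein at 16 °C and purify it at pH 8.0. Prepare 3015–3309 alongside it as a weak reference.

Incubate a small, fixed amount of each fusion with increasing concentrations of polymerized tubulin, T, always in excess. Centrifuge, quantify both fractions, and subtract whatever sediments without microtubules. Then fit:

fraction bound = Bmax × T/(Kd + T)

Qualify the reagents on brain microtubules first. The graft should give a Kd of about 1 µM, and the reference should bind close to an order of magnitude more weakly, though that gap is only loosely established. Finally, repeat the titration on insect microtubules in identical buffer and compare the fitted constants.

The graft's conformation is inferred from its affinity, so verify an important difference with nucleotide-free whole motor domain. Whether the graft or the cross-linked design binds more tightly must be settled in a shared assay, because an unbinding force cannot be ranked against a Kd.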